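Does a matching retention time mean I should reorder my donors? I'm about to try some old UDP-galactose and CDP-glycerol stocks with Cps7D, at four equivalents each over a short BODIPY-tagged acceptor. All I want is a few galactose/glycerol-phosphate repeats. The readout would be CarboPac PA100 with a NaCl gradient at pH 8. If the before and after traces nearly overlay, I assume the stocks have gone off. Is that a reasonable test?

You could end up throwing away good donors, because a successful reaction can give nearly overlapping traces too. On that column, adding galactose brings a short acceptor off earlier and adding glycerol-phosphate brings it off later. The two roughly cancel over each repeat, and even five repeats can leave the peak close to where it began. Your four equivalents put you in that range.

Use a 25% polyacrylamide gel. Set up a second reaction with everything except acceptor, because Cps7D also makes untagged polymer from scratch and that stains as well. Run both reactions next to unreacted acceptor, trying 10 µl of sample plus 10 µl of 2 M sucrose for loading. Stain with Alcian blue/silver. New products that need the acceptor show that it was extended.

HPLC is still good for single transfers, so if the gel shows nothing, try each donor alone and look for a shift before blaming the reagents. With working stocks, though, expect acceptor-dependent products on the gel. When you see them, keep your donors and go ahead with the synthesis.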